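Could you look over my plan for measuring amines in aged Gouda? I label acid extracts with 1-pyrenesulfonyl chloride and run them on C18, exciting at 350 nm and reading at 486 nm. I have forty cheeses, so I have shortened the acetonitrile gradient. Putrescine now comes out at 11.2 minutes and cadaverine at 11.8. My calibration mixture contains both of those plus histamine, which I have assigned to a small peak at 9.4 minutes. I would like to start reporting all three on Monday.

Your histamine assignment lies before putrescine, and you list nothing just after cadaverine, where another histamine peak is likely. Your short gradient may have merged them. This reagent can give three doubly labelled histamine products, all with excimer emission, although each linear diamine gives one. You could therefore be overstating cadaverine while measuring a variable fraction of histamine.

1. Before Monday, inject each amine separately, along with a reagent blank. Inspect the histamine trace from start to finish for excimer peaks that increase with concentration. The pattern is not widely documented, so let these runs decide the count.

2. If you can get mass spectra, confirm each candidate near m/z 640. Singly labelled material would be near 376.

3. Flatten the gradient around cadaverine until its resolution from histamine reaches at least 1.5.

4. Recalibrate on the combined histamine area and integrate the cheeses identically.

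5. Compare slopes in spiked cheese and pure standards. If they disagree, make standard additions before extraction and take intercept divided by slope. Verify recovery with separate spikes.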